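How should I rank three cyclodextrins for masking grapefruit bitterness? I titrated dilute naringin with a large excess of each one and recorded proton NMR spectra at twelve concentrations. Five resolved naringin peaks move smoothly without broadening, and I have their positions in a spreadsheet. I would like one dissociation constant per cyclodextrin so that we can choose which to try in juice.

Best answer: Rank by one Kd shared across protons, after fitting each separately as a check. Use δ = δ₀ + Δδmax·L/(Kd + L), where L is cyclodextrin concentration and each proton keeps its own δ₀ and Δδmax. Picking one peak or averaging can reverse the order, because small or nearly linear shifts often give extreme constants. Show the per-proton spread, and if large, saturating shifts conflict, report them separately instead. Trust only an order that survives dropping each proton, and confirm your winner by calorimetry.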